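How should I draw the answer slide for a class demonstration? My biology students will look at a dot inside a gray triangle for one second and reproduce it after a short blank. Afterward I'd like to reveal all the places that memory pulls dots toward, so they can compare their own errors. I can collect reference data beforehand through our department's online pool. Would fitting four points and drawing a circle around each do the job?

That slide would show four places because you asked for four. Such a fit is fine as a point summary if you say the count was imposed, but you want to reveal all the regions. On simple shapes, dots passed through successive people's memories pile up in graded clusters toward the edges and vertices, exceeding the classic prototypes in number.

Collect your reference data like a game of telephone, a method known as serial reproduction. Scatter about 500 starting dots uniformly at random. Use a one-second look and a one-second blank, and move the triangle randomly before each answer. Every answer becomes the dot for someone who hasn't yet joined that chain. Go for about 20 rounds, around 10,000 answers altogether, and make sure the pattern has stabilized. Blur the last positions with a Gaussian kernel of 0.025 of image size.

Don't make the number of blobs a quiz answer, because it changes with blur and sample size. Put the heat map on the slide, caption it with the viewing time and kernel width, and let students overlay their errors.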